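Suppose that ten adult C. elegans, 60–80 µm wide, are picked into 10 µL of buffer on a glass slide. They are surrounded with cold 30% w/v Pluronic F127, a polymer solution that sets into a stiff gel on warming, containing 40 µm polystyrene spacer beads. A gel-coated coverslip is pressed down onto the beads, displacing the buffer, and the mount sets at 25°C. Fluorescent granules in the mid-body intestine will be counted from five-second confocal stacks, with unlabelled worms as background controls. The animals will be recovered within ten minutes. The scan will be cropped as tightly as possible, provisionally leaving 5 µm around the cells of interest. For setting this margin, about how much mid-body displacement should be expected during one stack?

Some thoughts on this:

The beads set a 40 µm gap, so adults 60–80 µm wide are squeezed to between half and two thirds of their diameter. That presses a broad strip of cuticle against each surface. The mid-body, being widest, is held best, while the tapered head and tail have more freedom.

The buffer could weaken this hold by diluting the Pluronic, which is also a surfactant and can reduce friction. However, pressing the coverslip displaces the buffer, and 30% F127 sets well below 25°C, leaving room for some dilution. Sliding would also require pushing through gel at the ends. Can an unanaesthetised adult do that? Set Pluronic consists of packed micelles without permanent crosslinks, so it flows when pushed hard enough, however stiff it seems at rest. If the worm can make it flow, we are relying on friction against wet glass, and we have no figure for that.

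This gives us grounds for doubt, but only experiment supplies the answer, and we have few measurements to go on. In a 40 µm gap, adults commonly still crawl tens of micrometres in five seconds. Squeezing them to half their diameter or just under tends to bring that down to a couple of micrometres, and they recover well from short sessions.

We should plan on something like 25 µm in the mount as described, so I would not accept the 5 µm margin. My confidence is moderate, because the outcome varies from one lab to another. Let us use 30 µm spacers, then track a mid-body feature in a few worms over repeated five-second intervals and let that measurement decide how tightly we crop.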